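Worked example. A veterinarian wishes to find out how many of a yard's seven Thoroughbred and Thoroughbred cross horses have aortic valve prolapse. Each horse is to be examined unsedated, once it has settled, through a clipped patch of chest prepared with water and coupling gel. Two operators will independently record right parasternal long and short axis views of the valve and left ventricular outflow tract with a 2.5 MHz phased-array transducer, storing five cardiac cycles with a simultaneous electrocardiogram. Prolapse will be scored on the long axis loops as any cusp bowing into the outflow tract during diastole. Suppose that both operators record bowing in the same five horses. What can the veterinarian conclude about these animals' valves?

The preparation has little opportunity to alter these valves. Clipping, water and gel act at the skin, the electrodes only record, and diagnostic ultrasound does not move cusps appreciably. Clipping may briefly raise heart rate and blood pressure, but settling addresses this, and omitting sedation avoids drug effects on loading.

The transducer does something more consequential: it selects a thin slice through three curved pockets. Each closed cusp normally bellies towards the ventricle. A plane passing obliquely or off centre can cut through that belly while missing the true attachments, so a normal cusp appears to sag into the outflow tract. Modest rotation or tilt is enough, and because any bowing counts, even a small artefact changes the diagnosis. Both operators use the same window on the same anatomy and can readily make the same cut. Five stored cycles simply repeat it. The short axis views could provide a check, but they do not enter the score.

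The veterinarian can therefore conclude that five horses reproducibly show long axis bowing, but cannot conclude that five have prolapse. That count is likely to be an overestimate, by an amount these scores cannot reveal. The valves should be reassessed in a centred plane with the aortic walls parallel and the root at its widest, requiring displacement beyond the line of cusp attachment that persists with small probe adjustments and is corroborated in the same cusp on short axis. Bowing that vanishes on realignment is artefact. Colour Doppler will establish separately whether any valve leaks.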